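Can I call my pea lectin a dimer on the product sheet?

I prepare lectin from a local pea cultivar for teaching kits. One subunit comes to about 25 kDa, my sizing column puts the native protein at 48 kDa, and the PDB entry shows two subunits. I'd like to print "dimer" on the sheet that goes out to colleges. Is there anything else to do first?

Best answer: Yes, because both matches can occur with the wrong count. Columns respond to hydrodynamic size, so a larger assembly that is compact or dissociates on dilution can read low. Compare your cultivar's sequence with the PDB entry's, since even one cysteine occasionally changes assembly. Run SDS-PAGE with and without reductant, and if linked subunits appear, compare native masses with and without DTT. Then measure mass independently of shape, for instance by native mass spectrometry, at several concentrations. Until then, print "apparent mass 48 kDa, provisionally dimeric".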